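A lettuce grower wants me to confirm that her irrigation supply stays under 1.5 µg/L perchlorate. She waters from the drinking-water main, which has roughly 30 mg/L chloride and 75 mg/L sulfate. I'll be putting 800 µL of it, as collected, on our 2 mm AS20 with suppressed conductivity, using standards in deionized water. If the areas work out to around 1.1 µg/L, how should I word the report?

Don't write "pass" yet. With that much untreated water injected, the matrix can take 30–45% off perchlorate areas near 1 µg/L, which clean standards won't show. Not every lab sees the same loss, so test yours. Inject her water, her water plus 1.5 µg/L, and a 1.5 µg/L standard, three times each. Subtract unspiked from spiked area and divide by the standard's area. Between 85% and 115%, your method stands. If it's lower, drop to 500 µL or use a barium/silver/hydrogen cartridge, then retest recovery. Report from a rerun that meets that range.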